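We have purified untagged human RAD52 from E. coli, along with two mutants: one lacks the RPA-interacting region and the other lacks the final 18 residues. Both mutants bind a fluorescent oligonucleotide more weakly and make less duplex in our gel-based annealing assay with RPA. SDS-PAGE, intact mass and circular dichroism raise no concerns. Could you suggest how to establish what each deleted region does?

Separate any open rings from closed rings before comparing these proteins again. Either deletion can increase the closed share, and closed rings tend to bind ssDNA about tenfold more weakly and lack RPA stimulation. Your three checks would miss that shift. It may not happen everywhere, as laboratories obtain differing mixtures, so inspect all three preparations.

1. Develop a Resource S column with 0.2–0.6 M NaCl in 25 mM HEPES pH 7.0 containing reductant. Hold for five column volumes where the first peak emerges, near 0.28 M for wild type, then continue.
2. Use electron microscopy class averages to confirm that the leading peak contains open rings. Gel-filter each pool on its own, and record any changed proportion as a separate phenotype.
3. Repeat binding with equal concentrations of open rings, taking ten subunits as one ring.
4. Assay annealing with and without RPA, using magnesium, 70-mers and roughly 0.3 nM strands and RPA. Titrate from below one ring per strand.

Recovery suggests that the region controls opening, although it does not prove a cellular function. A defect surviving separation suggests a further role, which you should pursue with a direct binding test. One region can do both.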